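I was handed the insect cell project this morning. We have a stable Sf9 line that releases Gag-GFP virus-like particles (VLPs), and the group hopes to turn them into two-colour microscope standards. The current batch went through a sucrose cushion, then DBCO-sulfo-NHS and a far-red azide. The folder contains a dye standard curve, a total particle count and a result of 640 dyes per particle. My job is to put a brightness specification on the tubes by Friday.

Before I write 640 on anything, I need to know whose dye it is. A cushion also collects extracellular vesicles, and a shared parent cell does not guarantee equal reactivity. With HEK293 material, a vesicle minority can hold almost everything while only about one VLP in twenty looks labelled. I cannot carry that number over to Sf9, so I will measure it here.

First I need nanoparticle tracking in GFP and scatter modes. My vesicle fraction is f = 1 − GFP count/scatter count.

Next I will redo the average, M, subtracting a sample that saw dye but no DBCO. Supposing M stays at 640 and f is 0.2, vesicles would need M/f = 3,200 dyes apiece to account for it all.

Can they take that much? I will prepare vesicles from an empty-vector line and label them under identical conditions, at the vesicle concentration present in our batch. They must be grown and harvested on the same schedule, because culture history can shift dye uptake substantially. Their dyes per particle give me E.

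What remains for each VLP is (M − fE)/(1 − f). I will propagate the replicate errors to see whether it differs from zero, remembering that my control vesicles only stand in for the real ones.

Then I will image both channels and tally green-only, far-red-only and double-positive spots, calling peaks over about 200 nm apart separate objects. The number we need is double positives over all green spots. If the far-red-only share is near f, most vesicles are probably labelled, though I cannot see the unlabelled ones. I will compare intensities too, since a VLP that looks blank by confocal could carry tens of dyes.

If both checks point to vesicles, these tubes are not two-colour standards. I would offer the vesicles as a far-red standard and try displaying the second colour genetically.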